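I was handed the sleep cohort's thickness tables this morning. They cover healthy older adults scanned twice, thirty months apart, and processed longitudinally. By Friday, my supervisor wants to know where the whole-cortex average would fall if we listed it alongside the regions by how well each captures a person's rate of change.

My instinct says first, since averaging cancels noise. But it also cancels people's local differences in thinning. Could head motion put it last? Probably not, since real thinning is partly cortex-wide too. Both variances shrink about equally, so I'll pencil in the middle or a little higher.

To check, I need slope variance divided by error variance for every measure. I'll take the numerator from long, repeatedly scanned cohorts and the denominator from rescans days apart. One dataset's ordering is shaky, so I'll try several sources before quoting a position.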